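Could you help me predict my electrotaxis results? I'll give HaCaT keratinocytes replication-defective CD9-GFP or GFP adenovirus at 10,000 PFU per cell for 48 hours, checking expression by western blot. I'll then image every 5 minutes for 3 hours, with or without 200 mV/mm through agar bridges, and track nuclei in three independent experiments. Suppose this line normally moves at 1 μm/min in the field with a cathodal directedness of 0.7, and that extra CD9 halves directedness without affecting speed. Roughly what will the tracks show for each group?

Let's start with what your assumptions would give in healthy cells. At 1 μm/min, we expect about 180 μm of path in 3 hours. GFP cells in the field would drift towards the cathode with a directedness of 0.7, and CD9-GFP cells would travel equally far at 0.35. Without the field, both would average near zero directedness.

Now we need to ask whether the cells will still be healthy. Adenoviral transduction usually takes tens to a few hundred PFU per cell, so 10,000 is roughly a hundred times a typical dose. With perhaps 10 to 100 particles per PFU, we are adding roughly 100,000 to a million particles per cell. Being replication-defective does not make that harmless. Penton base engages integrins and promotes rounding, mass entry damages endosomes, and leaky viral gene expression and transgene overload build over 48 hours. Even allowing for inefficient uptake by HaCaT cells, we should expect substantial toxicity.

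Would the GFP control cancel this? It could account for mild stress, but we cannot measure a halving of directedness if the controls barely move. Nuclear jitter would dominate the tracks, and the western could still show strong expression from dying cells.

So at this dose, we will most likely see many rounded or detached cells in both virus groups. Survivors should give short, erratic tracks well below 180 μm, with directedness near zero without the field and weak, unreliable cathodal bias with it. We should first check that the dose really means PFU rather than particles, then titrate roughly 10 to 300 PFU per cell alongside uninfected cells. We want the lowest dose giving good expression while GFP cells retain normal viability, about 1 μm/min and 0.7 directedness. Only then should we expect the 0.7 versus 0.35 comparison.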